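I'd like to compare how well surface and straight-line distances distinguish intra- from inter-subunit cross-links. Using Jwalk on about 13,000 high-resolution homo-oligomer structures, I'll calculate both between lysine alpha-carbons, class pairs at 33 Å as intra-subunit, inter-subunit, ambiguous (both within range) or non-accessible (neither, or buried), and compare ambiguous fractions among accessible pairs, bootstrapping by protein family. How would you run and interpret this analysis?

You will probably find a lower ambiguous fraction with surface distances, which would suggest that routing around the protein distinguishes the two kinds of link better.

However, a surface path is never shorter than the straight line, apart from grid error. At 33 Å, switching to surface distance can remove ambiguous pairs but cannot create them. Shortening the straight-line cutoff also removes them, and detours of several ångströms are enough to matter. Bootstrapping will only make this built-in difference look precise.

I would use the same exposed lysines for both metrics, take the shortest inter-subunit distance across partner chains, and sweep the cutoffs from about 20 to 40 Å. Plot ambiguous fraction against the number of accessible pairs retained, and bootstrap the difference by family at matched retention. Check also that each cutoff retains a similar share of experimentally observed cross-links.

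A drop at 33 Å alone won't establish better discrimination. An advantage at matched retention would support it, while overlapping curves would mean that a tighter straight-line cutoff reduces ambiguity equally well.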